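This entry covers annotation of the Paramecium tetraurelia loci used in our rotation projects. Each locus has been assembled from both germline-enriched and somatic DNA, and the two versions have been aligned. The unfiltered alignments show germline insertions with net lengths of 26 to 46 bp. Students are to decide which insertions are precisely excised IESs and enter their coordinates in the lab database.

1. Check the net lengths. Two IESs separated by a few retained bases can align as one insertion and be wrongly rejected, but each needs about 26 bp, so a pair adds at least about 52 bp. Nothing here exceeds 46 bp, so the ordinary filter is appropriate.
2. Realign each insertion and try all equivalent gap placements, because an arbitrary placement can hide the boundaries.
3. Record one IES wherever a single TA-bounded deletion, leaving one TA, reproduces the somatic sequence exactly. No splitting is needed.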